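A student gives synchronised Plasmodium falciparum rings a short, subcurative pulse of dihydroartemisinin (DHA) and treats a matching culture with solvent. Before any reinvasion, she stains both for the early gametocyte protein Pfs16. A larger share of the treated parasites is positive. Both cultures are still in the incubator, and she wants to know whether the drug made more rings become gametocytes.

**1. What is the usual readout, and why does it fall short?**
Pfs16-positive parasites are normally scored as gametocytes. In rings just exposed to DHA, positivity can rise without any detectable increase in developing gametocytes.

**2. What should she measure instead?**
Taking treatment as day 0, she should block asexual multiplication and count unmistakable gametocytes on day-4 Giemsa smears. Each culture's percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia.

**3. What can she claim now?**
She can report increased marker positivity. Increased conversion remains unconfirmed until morphology or an independent reporter agrees.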